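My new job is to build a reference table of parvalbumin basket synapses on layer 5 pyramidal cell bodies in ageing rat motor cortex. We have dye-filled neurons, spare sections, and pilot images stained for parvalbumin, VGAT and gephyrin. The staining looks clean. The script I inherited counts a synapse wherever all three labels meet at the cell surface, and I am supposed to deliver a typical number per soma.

What catches my eye is that the script makes gephyrin compulsory on a pyramidal soma. In mouse neocortex, about a fifth to a third of inhibitory synapses at that location have none detectable. If rats are similar, my table would run low and mostly describe larger boutons.

I cannot borrow the mouse fraction as a correction. The evidence is thin, labs disagree, and old rats need their own calibration.

I will stain the spare sections with GABA-A receptor α1 added. With gephyrin switched off, I will mark all touching boutons positive for parvalbumin and VGAT, varying the size cutoff to see what it discards. I will accept those with α1 between bouton and soma, choosing the distance limit against a shifted channel. Only then will I look through every plane for gephyrin.

My table will list appositions, confirmed synapses and the gephyrin-positive fraction for each cell and rat. Bright dendritic gephyrin at the same depth would argue against failed staining. Before calling the numbers absolute, I will check some negative contacts by serial electron microscopy.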